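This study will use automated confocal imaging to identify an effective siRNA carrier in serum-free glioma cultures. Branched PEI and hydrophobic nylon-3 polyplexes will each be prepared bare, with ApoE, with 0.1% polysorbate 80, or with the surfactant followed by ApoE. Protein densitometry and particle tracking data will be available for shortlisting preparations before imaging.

Bound ApoE does not predict entry into these cells: the polysorbate precoat increases it while abolishing uptake of both carriers. We will therefore make no shortlist from densitometry or sizing.

Every preparation will be ranked by intracellular fluorescence, excluding surface signal, relative to its bare counterpart and to free siRNA. Knockdown will be assessed against scrambled siRNA. Direct ApoE addition will be the default coating, with the larger uptake gain expected for nylon-3. Surfactant preparations approaching free-siRNA uptake will be rejected, and ApoE will be retained only where silencing exceeds that of bare polyplexes.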